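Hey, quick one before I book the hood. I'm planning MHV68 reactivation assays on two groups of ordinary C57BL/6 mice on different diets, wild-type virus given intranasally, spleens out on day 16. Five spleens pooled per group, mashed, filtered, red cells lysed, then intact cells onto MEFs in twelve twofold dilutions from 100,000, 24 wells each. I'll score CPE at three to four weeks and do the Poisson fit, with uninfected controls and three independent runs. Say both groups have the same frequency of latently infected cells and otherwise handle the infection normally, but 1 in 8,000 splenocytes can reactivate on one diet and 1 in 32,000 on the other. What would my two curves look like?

A well scores positive whenever it receives something that starts an infection, so my first question is whether that could be infectious virus already in the spleen. Uninfected controls wouldn't reveal it, and it wouldn't cancel between diets, because an equal added background compresses a ratio. To shrink your fourfold difference to twofold, you would need about one preformed infectious unit per 16,000 cells. By day 16 after intranasal infection, though, immunocompetent B6 mice have largely cleared productive infection, and preformed virus in the spleen is normally at or below detection. Since both groups handle the infection normally, it shouldn't move your curves appreciably. A parallel plating of mechanically disrupted cells would document that.

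The other thing that might not cancel is cell density. The lower-frequency group reaches any given response with four times as many splenocytes per well, so it would suffer more from crowding or damage to the MEFs. That mainly concerns the top dilution or two, however, and both fits are supported by several lower ones. Ordinary losses during processing and culture should be similar for both groups, moving the curves together without changing their spacing.

You should therefore see two parallel sigmoids on a log axis of cells per well, separated fourfold, or exactly two dilution steps. They follow 1 − exp(−N/8,000) and 1 − exp(−N/32,000), crossing 63.2% positive at 8,000 and 32,000 cells. At 100,000, 50,000, 25,000, 12,500, 6,250 and 3,125 cells, expect about 24, 24, 23, 19, 13 and 8 positive wells out of 24 for the first diet, against 23, 19, 13, 8, 4 and 2 for the second. Both reach essentially zero by your last dilution of about 49 cells, so the series brackets both frequencies well. Go ahead and book the hood.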